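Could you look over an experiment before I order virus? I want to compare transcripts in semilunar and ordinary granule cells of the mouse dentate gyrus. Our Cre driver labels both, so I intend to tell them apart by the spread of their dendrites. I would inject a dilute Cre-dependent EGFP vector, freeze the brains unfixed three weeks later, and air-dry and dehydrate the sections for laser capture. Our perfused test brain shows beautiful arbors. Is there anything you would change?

Order Cre-dependent eNpHR3.0-YFP or ChR2-YFP instead. Soluble EGFP apparently leaks through freeze-damaged membranes during air-drying, a loss your perfused brain cannot reveal. YFP fused directly to a multipass transmembrane protein still outlines somata and dendrites after drying, ethanol and xylene. Keep labeling sparse, and confirm on fully processed unfixed slides that you can distinguish your cells, since separating close subtypes is untested.

If somata alone turn out to suffice, pilot your EGFP before switching: embed the tissue fresh and keep sections frozen until rapid dehydration.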